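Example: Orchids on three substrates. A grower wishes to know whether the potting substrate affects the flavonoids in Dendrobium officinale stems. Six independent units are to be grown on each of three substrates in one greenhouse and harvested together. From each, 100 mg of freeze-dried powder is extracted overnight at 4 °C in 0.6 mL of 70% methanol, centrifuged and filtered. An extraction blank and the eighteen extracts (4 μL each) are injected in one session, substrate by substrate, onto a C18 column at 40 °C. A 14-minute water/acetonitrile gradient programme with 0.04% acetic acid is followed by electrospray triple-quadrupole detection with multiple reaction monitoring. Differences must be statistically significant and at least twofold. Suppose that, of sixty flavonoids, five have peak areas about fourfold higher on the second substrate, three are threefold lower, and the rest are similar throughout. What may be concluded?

I'll follow the flavonoids from stem to peak area. Equal masses of dried powder put the samples on the same basis, and cold 70% methanol recovers soluble glycosides and many aglycones while limiting enzyme activity. Wall-bound material stays in the pellet, and a little may stick to the filter. Could recovery differ by substrate? More polysaccharide might retain more liquid, but that would barely alter the concentration in the remainder. It would hardly raise five compounds fourfold, lower three threefold and spare fifty-two.

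Next the extracts wait in the autosampler and are injected in substrate order, so I have to consider drift. Nineteen runs take roughly five hours, over which I would expect sensitivity to move by perhaps 10 to 20%. To explain this result, it would have to change severalfold, in opposite directions for different compounds, during the middle block alone, and then recover. The fifty-two steady flavonoids argue strongly against that. Progressive degradation in the vials fits just as badly, and retention shifts large enough to lose peaks are unlikely on a thermostatted column and would show in the chromatograms. Interleaving would have been better, but the order does not explain this pattern.

Finally, the molecules must ionise. A coeluting substance peculiar to one group could suppress particular peaks, but eight severalfold changes in both directions would be a lot to ask of the same tissue from the same species. A diluted reinjection would check this if any one compound became important.

Provided the eight differences meet the significance criterion, I would conclude that substrate affects the stem flavonoid profile under these greenhouse conditions. The second substrate gives about fourfold more of five extractable flavonoids and about a third as much of three, per unit dry mass. This does not establish higher total flavonoid content, because different compounds give different detector responses.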